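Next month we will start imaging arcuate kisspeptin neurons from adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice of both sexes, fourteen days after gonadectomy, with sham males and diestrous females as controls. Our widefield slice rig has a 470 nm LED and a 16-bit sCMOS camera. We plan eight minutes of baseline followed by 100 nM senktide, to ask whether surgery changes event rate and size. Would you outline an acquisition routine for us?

Test senktide on both gonadectomized and control slices before committing to an LED setting, and if one level cannot serve both, set the LED for each slice to give matching, low baselines.

The CAG promoter makes equal brightness seem a safe assumption. In fact, two weeks after gonadectomy these cells are several times brighter at rest in males and females, with no rise in baseline event rate and no obvious increase in indicator protein. The cause remains unresolved. Their senktide responses are also stronger, so light that suits controls may truncate the peaks you want to measure.

First, take slices from two or three mice in each group and image them with the same power, exposure and gain, making sure nothing saturates at rest. Subtract background and compare stretches without events. Apply senktide and check for pixels at the camera's maximum.

Second, make the choice. A single level is acceptable only if it keeps stimulated gonadectomized slices below saturation and controls well above noise. If none does, freeze exposure and gain and use the LED to line up the baseline histograms. Hold the 90th percentile of pixel intensity below 20,000, about 30% of your 65,535 counts. Gonadectomized slices will get there at around a third of the control setting or considerably lower. Leave the LED untouched once each recording starts.

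Third, save the delivered power with every file and compare bleaching across groups, as matching gives controls the larger light dose. If resting brightness will be a result, also capture each slice at one universal, nonsaturating setting before adding drug.

Finally, measure events as ΔF/F0 = (F − F0)/F0, taking F0 from resting fluorescence. Should resting calcium differ between groups, it would influence this ratio even with matched baselines. Present the amplitudes as fractional changes in fluorescence, alongside event rates and the powers you used.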